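An epitope tag lets an electrophysiologist blot the same channel that she records from. But put three HA copies on the C-terminus of human TRPM2, and its currents shrink sharply, probably because a neighbouring gating domain is disturbed. The channel still reaches the surface at the expected size. Cutting back to one copy largely restores function.

What travels beyond channels is that a labelled molecule can turn up in the right place and still interact abnormally. Let's try that on a purification.

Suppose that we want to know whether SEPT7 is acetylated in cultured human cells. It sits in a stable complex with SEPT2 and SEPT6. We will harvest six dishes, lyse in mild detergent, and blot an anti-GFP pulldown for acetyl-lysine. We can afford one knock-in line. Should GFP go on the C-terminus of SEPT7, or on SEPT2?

In the first design, SEPT7 is in the channel's position, carrying the label and supplying the measurement. Joining filaments corresponds to reaching the surface, and acetylation to the current. If the fusion interferes, we could report that SEPT7 is unmodified when it normally is modified.

We can only suspect that for SEPT7. The precedent, from unquantified blots, is the yeast septin Shs1, whose acetylation signal drops greatly with C-terminal GFP. And we can't count on shrinking the tag as we did for the channel, since even 3 kDa apparently suppresses the Shs1 signal.

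Choose SEPT2, then, and let it bring down untagged SEPT7. Check on a silver stain that recovery is good and that the fusion runs clear of the target. Identify SEPT7 by mass spectrometry, make sure it is resolved from SEPT6, and read acetylation at that native band.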